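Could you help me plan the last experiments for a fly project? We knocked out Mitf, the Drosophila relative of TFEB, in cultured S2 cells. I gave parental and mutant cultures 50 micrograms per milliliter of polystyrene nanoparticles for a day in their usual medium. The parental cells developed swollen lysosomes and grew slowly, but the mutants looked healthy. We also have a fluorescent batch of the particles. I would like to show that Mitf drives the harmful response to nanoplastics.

Start by finding out how much plastic gets inside. A mutant that takes in fewer particles would look just as healthy. Mouse fibroblasts lacking TFEB and TFE3 can accumulate less material even when fed, but results vary between labs, and you need to test this in fly cells.

1. Expose both lines to fluorescent particles over several concentrations and times. Include early samples, higher mutant doses and matched vehicle toxicity controls.
2. Wash, then calculate load as treated minus vehicle fluorescence, each per milligram of protein. Confirm by microscopy that particles are in lysosomes and are not merely stuck to the surface.
3. Run a short pulse of dextran carrying a pH-insensitive dye as supporting evidence.
4. Most importantly, pick concentrations that give both lines equal loads at several levels. Keep your original dose too.
5. Remeasure load with the phenotype, and fit response = genotype + load + genotype × load where loads overlap.

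Coinciding curves suggest that delivery explains the protection. Distinct curves support a later role, especially if Mitf enters the nucleus and induces its targets in parental cells. Without overlap, report that role as undetermined.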